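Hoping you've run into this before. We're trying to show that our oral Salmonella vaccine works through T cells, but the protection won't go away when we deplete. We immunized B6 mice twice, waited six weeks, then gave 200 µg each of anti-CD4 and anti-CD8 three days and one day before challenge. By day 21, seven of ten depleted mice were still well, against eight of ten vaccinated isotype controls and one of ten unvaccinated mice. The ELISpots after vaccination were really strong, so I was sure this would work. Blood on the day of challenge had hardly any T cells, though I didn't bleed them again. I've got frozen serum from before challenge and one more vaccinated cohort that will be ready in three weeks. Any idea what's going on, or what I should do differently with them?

My best bet is that antibody is carrying much of the protection. Oral Salmonella vaccines can induce good serum IgG and gut IgA, which T cell depletion six weeks later leaves in place. Strong ELISpots show that T cells were primed, but not that they're required.

The other serious possibility is incomplete depletion. Blood clears more readily than tissues, where resident memory cells in the gut and liver can survive, and T cells may have been returning before day 21. You may also have stopped too early, since antibody can hold Salmonella down initially while T cells are needed for clearance. Seven versus eight out of ten can't exclude a partial effect.

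Use the next three weeks to test the serum. Run an ELISA against LPS or whole bacteria, then give naive mice about 200 µL of pooled immune or naive serum intraperitoneally a day before challenge. If serum is scarce, use a few recipients and compare organ counts around day 5. Protection would show that antibody contributes, though failure wouldn't exclude it, because serum transfers gut IgA poorly.

For the new cohort, keep the same three groups and starting doses, but continue both antibodies twice weekly. Check two or three spare mice at challenge and again later by flow on spleen, liver, mesenteric nodes and lamina propria, using noncompeting clones. Make spleen and liver CFU your main readout, around day 5 to 7 before the unvaccinated controls reach their endpoints. If numbers allow, follow the rest for five to six weeks and culture the survivors, plating to distinguish vaccine from challenge strain. If any mice from the first experiment are still alive, culture those too.

Higher counts or late relapse would reveal a T cell contribution. If tissue T cells survive depletion, try transferring immune T cells into naive mice, with and without serum. If depletion is thorough and counts don't change, T cells are probably dispensable at challenge, though they likely helped generate the antibody.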